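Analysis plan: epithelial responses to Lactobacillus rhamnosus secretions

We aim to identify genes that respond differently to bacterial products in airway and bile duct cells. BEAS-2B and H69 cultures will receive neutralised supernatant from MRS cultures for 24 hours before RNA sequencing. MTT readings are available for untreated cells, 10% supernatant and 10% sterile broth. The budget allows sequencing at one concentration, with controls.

Dose selection will precede sequencing, and the existing readings will serve only as a reference. MRS itself can halve BEAS-2B MTT activity near 3%, about tenfold below the corresponding H69 dose. Sequencing at 10% could thus present unequal broth injury as tissue-specific signalling. Subtracting a broth control would not recover the response of healthy cells.

Because these tolerances are provisional and may depend on culture conditions, we will measure them at the sequencing experiment's density, medium and duration. Both lines will receive pH-matched broth or supernatant at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Viability will equal 100 × (treated − blank)/(untreated − blank).

We will sequence at the highest concentration at which broth leaves both lines at least 90% viable, even if it is well under 1%. Each line will contribute untreated, broth and supernatant samples. The primary analysis will test whether the supernatant-versus-broth response differs between lines. If no concentration qualifies, we will dilute further before preparing any libraries.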